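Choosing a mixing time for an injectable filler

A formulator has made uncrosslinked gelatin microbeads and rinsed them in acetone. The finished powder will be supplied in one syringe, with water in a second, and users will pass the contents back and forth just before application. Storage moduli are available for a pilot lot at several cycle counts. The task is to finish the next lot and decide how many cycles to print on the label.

Air-dry the lot for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity before establishing a cycle count. High vacuum, even unheated, makes gelatin beads slower to wet. Since shear joins only hydrated surfaces, early strokes are then probably wasted, and the label would partly reflect the drying history. Give any vacuum-dried lot an hour in water before mixing, and include that wait in its instructions. The evidence covers just one porcine gelatin, so confirm that your powder absorbs a 20 µL water droplet in about one second.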